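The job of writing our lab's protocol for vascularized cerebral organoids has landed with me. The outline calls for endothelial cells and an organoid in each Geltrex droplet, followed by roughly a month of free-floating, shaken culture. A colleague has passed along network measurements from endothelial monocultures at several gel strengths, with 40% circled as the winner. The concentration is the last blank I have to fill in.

Monoculture scores describe growth within gel, whereas an embedding droplet wastes away and leaves its cells on the organoid to build their network there. So I cannot exclude a concentration just because it scored badly alone. Nor did those wells test durability, and shaken droplets come apart readily even at 60%. I will enter 80%, made from 20 µL of Geltrex plus 5 µL of cells, which should give both vessels and manageable droplets. Since the cutoff is not firmly established, I will verify droplet survival and CD31 networks on our first shaken organoids.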